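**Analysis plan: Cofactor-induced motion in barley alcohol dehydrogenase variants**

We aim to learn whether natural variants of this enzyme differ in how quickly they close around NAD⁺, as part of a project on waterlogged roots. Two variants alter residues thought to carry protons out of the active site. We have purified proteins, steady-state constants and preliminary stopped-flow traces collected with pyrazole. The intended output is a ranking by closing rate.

We will not rank variants by their pyrazole plateaus. Proton loss and adduct formation follow pyrazole binding and are first-order, so a variant with poor proton transfer could appear to close slowly even at saturation.

**Primary comparison.** Every protein, including the reference enzyme, will be measured with pyrazole, trifluoroethanol and caprate. These traps require deprotonation plus adduct formation, deprotonation alone, and neither, respectively. After confirming that tryptophan fluorescence reports closure, we will vary NAD⁺ (A) and trap (L) and fit:

k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L])

**Decision rule.** Large losses in k_lim and k_lim/K_A unique to one trap will be assigned to its chemistry. Any acceptable model must use similar closure constants across traps.

**Estimation.** Rankings will come from global numerical fits of the fastest trap's progress curves, with species-specific fluorescence factors.

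**Limitations.** We assume that traps bind after closure, and even the fastest may partly limit the rate. Because support for this approach comes from a different enzyme, we will check fitted dissociation constants against our steady-state values.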